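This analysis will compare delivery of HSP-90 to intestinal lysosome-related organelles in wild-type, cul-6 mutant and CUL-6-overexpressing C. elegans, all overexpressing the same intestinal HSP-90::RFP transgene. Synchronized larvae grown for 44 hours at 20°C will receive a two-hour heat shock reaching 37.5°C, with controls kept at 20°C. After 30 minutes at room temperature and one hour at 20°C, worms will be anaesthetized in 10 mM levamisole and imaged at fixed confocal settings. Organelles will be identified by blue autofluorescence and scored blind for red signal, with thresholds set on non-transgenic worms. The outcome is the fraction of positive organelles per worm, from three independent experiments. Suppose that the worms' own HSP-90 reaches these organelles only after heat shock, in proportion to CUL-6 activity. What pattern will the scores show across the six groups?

The RFP tag travels with HSP-90 and tolerates acidic compartments, so a red signal within a blue organelle records delivery even if the HSP-90 portion has been degraded. Thresholds from non-transgenic worms allow for the organelles' own fluorescence.

Because the fusion is overexpressed and RFP persists, some could accumulate through routine turnover without heat shock. To erase the comparison, though, this would have to make most organelles positive beforehand. HSP-90 is a soluble cytosolic protein with no lysosomal sorting signal, all strains carry the same transgene, and each has its own 20°C baseline. A modest background would raise the scores without changing their order.

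We therefore expect similarly low positive fractions in all three unheated groups. After heat shock, the fraction should rise most in CUL-6-overexpressing worms, rise to an intermediate level in wild type, and stay at or near baseline in cul-6 mutants. Since each organelle is scored only as positive or negative, the scores will give the ranking of CUL-6 activity without necessarily being proportional to it.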